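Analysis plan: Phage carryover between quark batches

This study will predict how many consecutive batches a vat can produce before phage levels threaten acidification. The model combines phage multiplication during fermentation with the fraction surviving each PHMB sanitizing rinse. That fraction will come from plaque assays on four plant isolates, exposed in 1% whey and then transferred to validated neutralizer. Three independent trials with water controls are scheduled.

Survival estimates will be screened before entering the model. PHMB can aggregate viable phages into single plaque-forming units even when neutralization works, and underestimated survival would compound with every simulated batch.

We will sample at 0, 2, 10, 20 and 30 minutes, plate successive tenfold dilutions past the expected endpoint, and calculate a titer from each. For adjacent, equally plated dilutions totaling N plaques, the weaker should supply about N/11 (standard deviation 0.29√N). No later titer should exceed an earlier one by more than control scatter.

Isolates repeatedly failing either criterion will be labeled unquantifiable, with aggregation suspected. Their discordant titers will not be averaged. The highest well-supported titer at or after the rinse duration will define minimum survival, making the predicted batch count a best case.

Otherwise, treated titer ÷ control titer will be used provisionally, since stable aggregates could escape both screens. Electron microscopy of treated and untreated phage will be sought to confirm destruction. Because the size of this bias is unmeasured, we will also model a rinse that kills nothing.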